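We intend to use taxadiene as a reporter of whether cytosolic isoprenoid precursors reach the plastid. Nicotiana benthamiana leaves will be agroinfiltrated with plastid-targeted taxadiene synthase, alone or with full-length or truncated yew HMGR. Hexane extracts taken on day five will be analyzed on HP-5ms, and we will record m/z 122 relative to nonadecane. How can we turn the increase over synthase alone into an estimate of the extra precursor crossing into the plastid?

Reading that increase as precursor import could credit the plastid with taxadiene it never made. To see why, consider what contributes to the signal.

The detector adds together all ions of a given mass arriving at the same time. HMGR raises an unidentified host compound that elutes only about 0.1 minute before taxadiene and also yields m/z 122, along with 272, 257 and 107. The normalized area is therefore

S = aT + bH,

where T and H are the amounts of taxadiene and host compound, and a and b are their response factors. Adding HMGR changes it by

ΔS = aΔT + bΔH.

Your question concerns ΔT, but ΔS can be positive when ΔT is zero. Truncated HMGR gives roughly ten times more host compound than the full-length enzyme, which can resemble a convincing graded response. Neither replication nor nonadecane removes that term.

Two facts let you tell the contributions apart. The host compound forms without the synthase, and it has extra ions at m/z 218, 203, 175 and 147. The procedure follows from these.

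1. Infiltrate the synthase alone, each HMGR alone and each combination in the same way.
2. Record full scans over m/z 30–300, and look for the extra ions across the peak, especially at its leading edge. A low level of host compound can leave the peak looking single.
3. If the HMGR-only extract lacks the compound and the combined peak matches taxadiene throughout, integrate normally.
4. Otherwise, mix synthase-only and HMGR-only extracts, and try a different oven program or column on that mixture first.
5. Once the peaks are resolved, rerun the samples and calculate ΔT from taxadiene alone.

Expect no clear gain from either HMGR, although a small one could lie hidden under the overlap. Base any inference about exchange on the resolved peak, and if you cannot obtain one, report the effect on taxadiene as undetermined.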